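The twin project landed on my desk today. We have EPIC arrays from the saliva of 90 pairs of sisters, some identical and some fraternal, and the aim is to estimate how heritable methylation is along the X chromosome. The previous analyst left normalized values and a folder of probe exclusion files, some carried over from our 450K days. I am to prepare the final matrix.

A variant under a probe could pass for heritable methylation, and a large overall exclusion count won't tell me whether X was screened. Polymorphism lists cover it unevenly: Chen 2013 omits X and Y, despite including both in its cross-reactive file.

My first job is to count each file's unique probes per chromosome against the EPIC manifest. Then I'll pick a recent EPIC annotation with X entries and filter at minor allele frequency above 1%. The 450K yardstick is about 150–180 X probes, but EPIC will differ, so I must recount.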